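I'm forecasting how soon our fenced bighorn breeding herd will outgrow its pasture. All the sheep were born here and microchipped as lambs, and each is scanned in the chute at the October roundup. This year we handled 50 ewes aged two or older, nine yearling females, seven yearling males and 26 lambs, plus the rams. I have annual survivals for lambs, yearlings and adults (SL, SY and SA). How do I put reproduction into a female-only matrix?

Divide lambs by adult ewes and apply that ratio to adults alone. This October gives you R = 26/50 = 0.52, or 0.26 female lambs per ewe at an even sex ratio.

That calculation goes wrong when observers age sheep by eye and unknowingly include male and female yearlings among the ewes. With those data, I would add every yearling to the denominator and compensate by giving yearling females double weight in the matrix. Your scanner links each animal to its birth year, so your 50 ewes really are adults and no such adjustment is needed.

Order the stages as lamb, yearling and adult. If this year is typical, the first row is [0, 0.26 × SY, 0.26 × SA]. Today's yearlings contribute because they will be two at the next roundup, while today's lambs will still be too young. The second row is [SL, 0, 0], and the third is [0, SY, SA].

As a check, 0.26 × 50 gives 13 females, half your lamb crop. Project forward from your current females, trying ratios from earlier roundups to see how much the date shifts, and remember that males also need pasture.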